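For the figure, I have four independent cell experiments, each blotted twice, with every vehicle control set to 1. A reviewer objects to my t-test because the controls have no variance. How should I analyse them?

The reviewer is right, because an ordinary two-sample test treats those 1s as measurements with no error. I'd run a one-sample t-test on the log fold changes against zero, with n = 4. You shouldn't need new experiments to do this.

For each blot, divide the target signal by its loading control, calculate treated over vehicle, and take log2. Average the two values from each experiment, since duplicate blots are technical replicates. Test the resulting four numbers against zero, two-sided, with three degrees of freedom. This is equivalent to a paired t-test on the log intensities, so the control's variability is still included, within each ratio. Logs also make a halving and a doubling count equally.

Report the geometric mean fold change, its 95% confidence interval and the exact p-value. The interval is the mean log2 value plus or minus 3.18 standard errors, and raising 2 to the mean and each limit converts them back. In the figure, show the four experiment values and that interval on a log axis, with a reference line at 1.

If you have several treatments or doses, use the log loading-corrected values from before you set vehicle to 1, average the duplicates, and run an ANOVA with experiment as a block, followed by Dunnett's comparisons against vehicle. That assumes each blot carried all conditions. Otherwise, use the one-sample tests with a Holm correction. Avoid switching to a Wilcoxon test, since with four pairs its two-sided p-value can't fall below 0.125. If significance disappears, report the effect and interval and soften the claim.

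For the response, you could write: "We agree and have reanalysed the data. Technical duplicates were averaged within each independent experiment, and log2 treated-to-vehicle ratios were compared with zero using a two-sided one-sample t-test (n = 4). The figure now shows individual experiments with the geometric mean and 95% confidence interval."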